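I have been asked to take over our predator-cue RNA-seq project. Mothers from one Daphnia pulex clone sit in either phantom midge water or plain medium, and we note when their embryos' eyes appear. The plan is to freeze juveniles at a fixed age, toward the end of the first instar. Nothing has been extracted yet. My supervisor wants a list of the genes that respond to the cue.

The end of an instar is what catches my eye. Equally old broods can be either in premolt or still approaching it, and that difference can outweigh the cue. If exposed broods lag, a simple contrast will call premolt genes repressed, however many replicates I add.

So I will collect spares and give each brood its own library, with similar sibling numbers. I will color a PCA of about 500 highly variable genes by kkv and nvd1, both low after molting and high in premolt. From that I can assign sub-stages, tabulate them against treatment, and compare only where both treatments are replicated, reporting exclusions and imbalance.

For the remaining variation, my phase score will be PC1 of the two markers' variance-stabilized counts. I will run a likelihood-ratio test of `~ phase + treatment` against `~ phase`, then compare adjusted and unadjusted fold changes. The scores must overlap between treatments, or I cannot separate the effects.

Evidence for these sub-stages is narrow, so my own plot decides. If the markers show no split, every brood stays.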